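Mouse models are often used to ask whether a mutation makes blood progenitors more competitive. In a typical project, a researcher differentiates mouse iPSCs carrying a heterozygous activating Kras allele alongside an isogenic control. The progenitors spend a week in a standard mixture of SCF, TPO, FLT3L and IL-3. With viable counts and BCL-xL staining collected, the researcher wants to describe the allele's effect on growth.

A growth effect must be defined together with the signals that the cells receive. Human iPSC-derived progenitors with heterozygous KRAS(G13C) illustrate why. Given only SCF and FLT3L, they enter S phase more readily and die less than wild type. Given IL-3, alone or in a mixture, they produce fewer cells. A standard rich medium can therefore conceal an advantage and display a disadvantage.

That knowledge rests on one human allele, and results elsewhere are mixed. The direction in mouse cells must be tested with the following procedure.

First, sort equivalent progenitors and plate equal numbers, so that differentiation efficiency is not mistaken for growth. The human gate is lineage-negative CD34+CD43+, and mouse cells need a gate validated for that species.

Second, culture both genotypes in individual cytokines and in combinations. The essential conditions are SCF with FLT3L, those two with IL-3, and the whole mixture.

Third, determine the seven-day yield as viable events × beads added / bead events. Form the mutant-to-control ratio for every condition across independent differentiations. A ratio that moves from above one to below one on adding IL-3 demonstrates a reversal.

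Fourth, account for the yields. Measure EdU uptake in lean and rich media, and assess death separately with Annexin V/7-AAD and sub-G1 analysis, without gating away dying cells.

Fifth, compare expression in cultured cells of the same genetic background. Although BCL-xL opposes apoptosis, bright staining describes only the cells that lasted the week. It can accompany a lower yield and cannot replace a death measurement.

Finally, match the medium to later work. Lean conditions may expose an advantage but leave too few healthy cells for a steady drug assay. In rich conditions, normalize each genotype to its own vehicle control. Neither culture establishes how the cells will compete in an animal.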